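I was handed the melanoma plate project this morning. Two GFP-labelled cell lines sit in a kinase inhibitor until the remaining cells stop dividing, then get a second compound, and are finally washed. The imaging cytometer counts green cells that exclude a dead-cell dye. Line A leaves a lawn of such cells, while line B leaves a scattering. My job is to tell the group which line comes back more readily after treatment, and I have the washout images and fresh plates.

My first thought is to answer A, but what have the images measured? They show sealed membranes and retained GFP. That lawn could consist of cells that will never divide, while a handful of competent cells in B could fill a well. The true order could be the reverse, and I can't assume that A just needs time.

I need to score the return of growth itself. I'll treat independent wells for every line, dose and schedule, including wells given only the kinase inhibitor. I'll record absolute counts at washout, then feed and image weekly. A well counts as recovered if it has an expanding population by day 28 that later survives replating.

For each condition, my estimate is recovered wells divided by wells started, with a binomial interval. I have no trustworthy prior rate for these cells, so the first plate is my pilot. I'll check that the controls regrow and keep the negative wells longer, logging them as "no regrowth by day 28". Then I'll rank the lines by those fractions.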